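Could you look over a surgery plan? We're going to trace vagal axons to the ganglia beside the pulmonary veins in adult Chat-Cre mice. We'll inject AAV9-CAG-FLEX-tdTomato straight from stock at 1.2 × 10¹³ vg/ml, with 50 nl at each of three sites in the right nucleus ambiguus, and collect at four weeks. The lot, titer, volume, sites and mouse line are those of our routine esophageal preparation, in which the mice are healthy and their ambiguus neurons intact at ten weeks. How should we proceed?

Use the stock as planned. Bench experience is that AAV in the mouse ventrolateral medulla can cause sudden toxicity two to three weeks after injection, even when recovery from surgery is good. With an unfamiliar lot, that would call for a precautionary tenfold dilution and a pilot lasting until collection. Your esophageal preparation already answers the question, since this very lot, at the same dose and sites in the same line, leaves mice and neurons healthy well beyond four weeks. Inject the three sites, give your normal care, and collect on schedule.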